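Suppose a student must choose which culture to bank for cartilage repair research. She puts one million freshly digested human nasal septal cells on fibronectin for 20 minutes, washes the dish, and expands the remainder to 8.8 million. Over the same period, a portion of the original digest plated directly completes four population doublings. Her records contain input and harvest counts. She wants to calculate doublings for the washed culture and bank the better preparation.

Most people would first assume the articular attachment rate of 10%, which gives about 6.5 doublings.

Question 1. What is a better estimate?

Doublings equal log₂(harvest ÷ attached cells). About half of septal cells attach, far above articular or progenitor marker estimates. Starting from 0.55 million gives log₂(16), or four doublings, and the apparent growth advantage disappears. Allowing for 35–70% attachment gives about 3.7–4.7.

Question 2. Could stem cell markers break the tie?

They could not. After culture, attached, unattached and unsorted cells are all largely positive for CD44 and CD90, just as they grow much alike. Nor have attached cells proved better than unsorted cells at making matrix, so the unsorted culture is a reasonable one to bank.

Question 3. What would justify a different choice?

She would need a repeatable functional gain. Outcomes are inconsistent between laboratories, so she should count attachment herself in several new donors and retain all three populations. At matching passage, she should test three-dimensional matrix, collagens I and II, and differentiation into bone, fat and cartilage. Both the collagen pattern and the multipotency of unattached cells are contested.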